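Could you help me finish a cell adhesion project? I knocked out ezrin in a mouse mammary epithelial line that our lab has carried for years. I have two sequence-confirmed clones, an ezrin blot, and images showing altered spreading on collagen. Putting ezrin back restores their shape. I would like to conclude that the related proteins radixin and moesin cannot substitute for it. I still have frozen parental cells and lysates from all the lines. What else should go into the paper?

Written now, the paper could claim that moesin cannot replace ezrin in cells that never made moesin. Some epithelial cells express little or none. Your clones would then lack two of the three relatives, yet they would still agree with each other and still be rescued by ezrin.

Human HAP1 cells offer a parallel. Unedited stocks can lack FASTKD2, so targeting it may remove nothing, while targeting a relative leaves a double deficiency. That observation varies between laboratories and predicts nothing about your line, which you need to test directly.

Start by thawing the parent, since this step matters most. Assay ezrin, radixin and moesin by RT-PCR and immunoblot, beside mouse cells known to express each one. Use antibodies that distinguish these similar proteins. An empty lane means absence only when the positive control works.

Your ezrin blot should already establish that the target was present. If a future target proves silent, change lines or compare added gene with empty vector.

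If radixin or moesin is missing, say so and discuss substitution only for the relative that is expressed. Then put the missing gene, or empty vector, into both parental and knockout cells. Calculate the knockout-minus-parent difference in spread area under each condition. A difference that shrinks with the relative restored supports compensation. You could instead repeat the knockout in a line making all three.

Next, blot the family and its main binding partners in both clones and the rescued cells. A fall could explain part of the shape change, and a rise could be softening it. Rescue should reverse either shift.

Finally, test overlap by comparing single and double knockouts one readout at a time. Measure attachment itself before calling a shape change an adhesion defect.

Should all three be present initially, with radixin and moesin unaltered afterward, you can conclude that their native levels do not fully cover for ezrin.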